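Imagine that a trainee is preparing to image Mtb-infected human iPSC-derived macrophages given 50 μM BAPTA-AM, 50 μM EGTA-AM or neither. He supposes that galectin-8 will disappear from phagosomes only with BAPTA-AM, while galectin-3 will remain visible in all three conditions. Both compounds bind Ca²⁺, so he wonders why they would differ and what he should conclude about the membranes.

**1. Is this pattern expected, and why would the chelators differ?**

Yes. BAPTA-AM leaves these phagosomes damaged and able to recruit galectin-3, but shuts off galectin-8 recruitment. That recruitment needs a rapid, local Ca²⁺ signal, which BAPTA-AM suppresses. EGTA-AM captures Ca²⁺ more slowly, and both the signal and recruitment survive it at the same concentration.

**2. Does galectin-8 therefore need Ca²⁺ to bind exposed glycans?**

No. It binds glycans without Ca²⁺. The step linking the local signal to its arrival at the phagosome is unresolved, so he can call recruitment Ca²⁺-dependent but should not assert a molecular mechanism.

**3. How should he assess the membranes?**

Counting galectin-8 would wrongly make the BAPTA-AM cells seem protected. He should label both galectins in the same cells and describe the galectin-8 response apart from the damage result. Although galectin-3 leaves some damaged phagosomes undetected, he should use it as his damage marker in all three conditions, whether galectin-8 accompanies it or not.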